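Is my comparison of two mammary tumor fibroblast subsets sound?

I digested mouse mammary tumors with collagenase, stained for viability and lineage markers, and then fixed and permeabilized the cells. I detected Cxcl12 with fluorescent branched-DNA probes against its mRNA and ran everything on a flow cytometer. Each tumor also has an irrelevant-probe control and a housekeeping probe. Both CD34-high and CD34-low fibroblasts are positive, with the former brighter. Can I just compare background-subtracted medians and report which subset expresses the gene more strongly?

Yes, you can. The time to worry about two positive subsets is when an antibody is used to detect CXCL12 protein in permeabilized cells. The secreted protein attaches to receptors and heparan sulfate, so cells that have merely collected it can stain like cells that made it. Such experiments need a separate stain of intact cells and a look at transcripts.

Your probes hybridize to mRNA. Chemokine stuck to the outside of a fibroblast gives them no target, so it cannot contribute to your signal. You have no surface component to subtract, and the ordinary analysis is appropriate.

1. Gate live single cells, exclude the other lineages, and define the two fibroblast subsets consistently across tumors. Use the same instrument settings and proper compensation throughout.
2. Confirm that the housekeeping probe gives a clear signal in both subsets, which shows that RNA survived and that the probes got in.
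3. Within each tumor, subtract each subset's irrelevant-probe median from its Cxcl12 median. Use that subset's own control value, because autofluorescence can differ between cell types.
4. If you also want the percentage of positive cells, set the threshold from the same control and apply the same rule to every sample.
5. Compare the subsets as paired measurements, with the mouse as the unit of replication. Plot the pairs and give the difference with a confidence interval.

If the difference holds across mice, write that both subsets contain Cxcl12 mRNA and that CD34-high fibroblasts express more per cell. The weaker signal in the CD34-low cells can be read as lower expression, provided that it is reliably above their control.

Say in the legend that you measured transcript, and keep the conclusion to the two populations you compared. The data you already have answer the question you asked, so go ahead and make the figure.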